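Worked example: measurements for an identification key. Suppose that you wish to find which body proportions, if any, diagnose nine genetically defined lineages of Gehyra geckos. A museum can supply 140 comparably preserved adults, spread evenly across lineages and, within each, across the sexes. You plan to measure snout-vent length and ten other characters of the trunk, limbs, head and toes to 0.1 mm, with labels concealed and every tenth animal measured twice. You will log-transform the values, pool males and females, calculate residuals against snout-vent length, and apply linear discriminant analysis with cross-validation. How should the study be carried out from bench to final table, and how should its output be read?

Let's follow a gecko from its jar. Formalin stiffens it, ethanol shrinks it, bench air dries its toe pads, and calipers compress soft tissue or tear delicate Gehyra skin. Could that manufacture lineage differences? It would need to act unevenly across lineages, which comparable preservation makes unlikely. Rounding adds at most 0.05 mm, appreciable only for the smallest characters.

Next, could pooling sexes mislead us? False differences need unequal sex ratios, and ours are balanced. Size adjustment absorbs most size dimorphism, while shape dimorphism would need to rival lineage differences to hide them. Modest extra scatter is likelier, which we can see by plotting residuals by sex.

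So we proceed as planned. We keep specimens moist, measure in mixed order using fixed landmarks and light pressure, and estimate error from the 14 repeats. We log-transform, check that slopes are similar, and fit the regressions and discriminant functions within each training fold. Our final tables give each lineage's size and proportion ranges, character loadings and cross-validated confusion matrix. Chance is about 11%, and with 15 or 16 animals per lineage, each error costs six or seven points. High accuracy supports identification by combined characters, but only proportions with essentially non-overlapping ranges earn their own couplet.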